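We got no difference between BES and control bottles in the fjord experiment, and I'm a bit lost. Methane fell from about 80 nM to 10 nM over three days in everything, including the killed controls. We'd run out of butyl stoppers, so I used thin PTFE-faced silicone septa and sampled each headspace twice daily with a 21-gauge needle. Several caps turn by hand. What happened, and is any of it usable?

Your bottles almost certainly leaked, since the killed controls lost methane too. Loose caps and punctured PTFE over permeable silicone both let it escape, and headspace withdrawals add to the loss.

The data can't give oxidation rates or a BES effect, though promptly measured starting concentrations may be usable.

For the repeat:

1. Use thick butyl stoppers, boiled and rinsed, and crimp until the caps won't turn. Failing that, use completely filled ground-glass bottles.
2. Sacrifice triplicates at each time point to avoid repeat punctures.
3. First hold methane-spiked sterile water for three days, comparing old and new closures. If the new ones hold but killed seawater still loses methane, check your kill.

Oxygenated water may show no BES effect even in sealed bottles. Check mcrA transcripts before ruling out methanogens, since BES can also stimulate production in lake water, and possibly in fjords, which could mask inhibition.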